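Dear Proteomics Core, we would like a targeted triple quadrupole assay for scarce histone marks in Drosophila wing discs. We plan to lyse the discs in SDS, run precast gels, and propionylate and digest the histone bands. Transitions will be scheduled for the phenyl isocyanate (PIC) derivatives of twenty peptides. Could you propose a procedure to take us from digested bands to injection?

Dear colleagues,

Your assay will count only molecules that have been derivatized, and the derivatization will happen in an extract. Extracts can demand more reagent than clean solutions, and a detector watching only the product cannot distinguish poor conversion from low abundance.

Histone peptides recovered from gels are incompletely labeled by the usual in-solution conditions, 1% PIC for 60 minutes. One unproven explanation is that gel material uses up reagent. We would suspect this in fly samples too. Your transitions would ignore the unlabeled portion, so a mark that is present might be scored as undetected.

We therefore propose a fivefold stronger stock with a longer reaction, and would not rely on the extra time by itself. Extract with 50% and then 100% acetonitrile, omitting formic acid. Concentrate below 3 µl, add water to 9 µl, and add 1 µl of 1 M triethylammonium bicarbonate. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile. After 90 minutes at 37 °C, add 8 µl of 1% trifluoroacetic acid, dilute and desalt.

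As this is only a starting point, please send a practice band first. We will look for both forms in an untargeted run before fixing the transition list.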